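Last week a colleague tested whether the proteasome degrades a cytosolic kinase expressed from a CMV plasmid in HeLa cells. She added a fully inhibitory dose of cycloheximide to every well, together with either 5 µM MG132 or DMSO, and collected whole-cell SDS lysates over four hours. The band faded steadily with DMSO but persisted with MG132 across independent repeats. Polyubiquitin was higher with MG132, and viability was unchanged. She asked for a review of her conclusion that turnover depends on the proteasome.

The usual approach attributes a band difference under MG132 to degradation, and its flaw is that synthesis may also have changed. That matters when cells keep translating during treatment. Long, high-dose exposure in particular can lower even a CMV-driven transcript and leave severalfold less protein, although the evidence for this is limited.

Here, however, every well received cycloheximide. With translation blocked in both arms, a change in transgene mRNA cannot change the supply of kinase. Her blots follow protein that existed before treatment, so the ordinary reading holds, and she does not need transcript measurements to interpret them.

She should go ahead with the standard analysis. She can normalize each band to a stable loading control, divide by the time-zero value, and plot the natural logarithm against time. If the decline is linear, the negative of its slope is k, and the half-life is ln(2)/k. Slower loss with MG132 in viable cells supports proteasomal turnover. Repeating the chase with epoxomicin is the routine confirmation, since MG132 also inhibits some other proteases.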